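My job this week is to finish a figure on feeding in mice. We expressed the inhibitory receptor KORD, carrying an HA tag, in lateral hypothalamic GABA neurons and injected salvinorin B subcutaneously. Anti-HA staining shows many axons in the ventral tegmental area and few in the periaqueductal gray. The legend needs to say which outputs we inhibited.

The HA stain shows where receptor accumulates. Axons carrying too little to detect can still lose output when systemic ligand inhibits their cell bodies, so I cannot call the periaqueductal projection minor or spared. I do not know whether this construct underreports axons, so I will check with an unfused reporter under matched injection conditions, confirm similar cell-body labeling, and process target sections alike. Any wider territory counts as potentially inhibited. Until then, my legend will state where receptor was detected and say that inhibition may have reached both outputs, and others.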